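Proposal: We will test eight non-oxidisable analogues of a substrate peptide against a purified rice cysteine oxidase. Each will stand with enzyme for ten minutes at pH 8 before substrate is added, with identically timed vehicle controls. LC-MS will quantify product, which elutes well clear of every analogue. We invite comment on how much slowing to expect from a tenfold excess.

Review: Ion suppression by the excess peptide is the obvious objection, but the chromatographic separation answers it. I am more concerned that the analogues reach the enzyme first. A protein that binds something it cannot process may remain altered after letting go, and a control that never meets the binder cannot reveal how much this contributes.

In Arabidopsis PCO4, preincubation with unreactive mimics can increase rates several-fold, probably by favouring a more active conformation. For rice this is only a suspicion, but your ten minutes could produce acceleration, and you would discard real inhibitors as activators.

I would therefore promise no figure until both orders have been compared on three analogues. In one set of wells, deliver analogue and substrate together. In another, keep the ten-minute wait. Give each set vehicle and unrelated-peptide controls, and divide each initial rate by its own vehicle rate. If the ratios agree, keep your protocol. If preincubation raises them, screen all eight by simultaneous addition and report preincubation as a separate condition.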